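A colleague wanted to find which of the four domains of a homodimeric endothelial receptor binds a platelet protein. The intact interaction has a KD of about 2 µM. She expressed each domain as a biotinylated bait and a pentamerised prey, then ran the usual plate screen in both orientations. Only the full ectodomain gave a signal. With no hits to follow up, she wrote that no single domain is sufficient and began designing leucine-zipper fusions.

Her data show only that binding was not detected on plates. Before making zippers, she should test all four domains by surface plasmon resonance (SPR), where a plate-negative domain can bind with nearly intact affinity. Splitting a receptor may disrupt a dimer that pentamerisation does not restore. Dense capture might allow pairing again, and SPR needs no washes, although neither explanation is proven.

1. Capture about 150 response units of biotinylated tag-only reference on a streptavidin chip. Load each domain and the intact ectodomain to reference capture × construct mass / reference mass.
2. Gel-filter the monomeric platelet protein immediately before use, because multimers inflate apparent affinity.
3. Inject 0.2 to 20 µM, which spans 0.1 to 10 times the intact KD. Use about 20 µl/min for equilibrium and 100 µl/min for kinetics.
4. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is partner concentration. Compare KD and dissociation rate with those of the immobilised intact ectodomain.
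5. Compare fitted Rmax with captured response × partner mass / fragment mass. A low ratio with a normal KD suggests that only some molecules are active.
6. Retest negatives at higher density with a matched reference.
7. Confirm that duplicate injections superimpose after regeneration, and repeat with independent preparations.

A domain that binds specifically and saturably with near-intact affinity holds the main site, whatever its plate result. That would not show that dimerisation is unnecessary. If all four remain negative, she should check folding and oligomeric state, then try adjacent pairs and her zippers, since some repeats bind only together.

The evidence for such false negatives is limited to one receptor, so their frequency is unknown and SPR may not always recover them. Her existing baits let her check without further cloning.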